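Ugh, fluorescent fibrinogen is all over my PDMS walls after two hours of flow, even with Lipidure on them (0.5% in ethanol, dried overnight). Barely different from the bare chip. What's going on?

My best bet is the solvent. Lipidure applied from ethanol alone can leave PDMS barely protected. Adding chloroform helps, probably because it swells the PDMS and traps the polymer in the surface. In order, I'd consider these causes:

1. The coating is poorly anchored or patchy. Use 0.5 wt% in 1:9 (v/v) ethanol/chloroform, with glass and PTFE in a fume hood. Fill briefly, clear with air, vent overnight and vacuum-dry to constant mass. Hydrate in PBS for an hour before use.
2. The film was stripped. Ethanol priming or sterilising can dissolve a film applied from ethanol, whereas the chloroform recipe should tolerate several washes.
3. The fibrinogen is aggregating. Dissolve it at 37 °C without vortexing, spin at about 15,000 g for 10 minutes and use the supernatant.
4. Free dye is entering the PDMS, especially if it's a hydrophobic rhodamine. Desalt the stock or switch to Alexa Fluor 488.

To tell them apart, rinse your existing chip with PBS and take a confocal stack. Patches suggest poor coverage, an even surface layer suggests missing coating, specks or strands suggest aggregates, and glow within the PDMS means free dye.

Try the revised coating on a spare chip first, checking for distortion or delamination. Blocking may differ between proteins, so image your fibrinogen alongside bare and ethanol-coated controls at identical exposure. If you can't use chloroform, try plasma-treating for 30 to 60 seconds immediately before coating from ethanol. If it still fails, treat native, hydrophobic PDMS with 1% Pluronic F-127 for an hour and rinse, which is usually adequate for a two-hour run.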